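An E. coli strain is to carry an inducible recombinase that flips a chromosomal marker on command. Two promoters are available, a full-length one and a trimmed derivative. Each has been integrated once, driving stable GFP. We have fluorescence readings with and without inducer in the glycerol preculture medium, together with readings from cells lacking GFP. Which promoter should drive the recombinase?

Steady-state fluorescence is F = A + kP/d, where A is autofluorescence, k brightness, P production and d removal by dilution and degradation. Stable GFP keeps d small, revealing weak production.

Write uninduced production as S × r, induced strength times the fraction escaping repression. Trimming can lower S but raise r even more, as with yeast GALL in raffinose. Strength therefore cannot rank leak.

With matched reporters and growth rates, k/d cancels in the ratio: leak = (uninduced F − A)/(induced full-length F − A). Use the glycerol readings and choose the least leaky promoter that induces adequately.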